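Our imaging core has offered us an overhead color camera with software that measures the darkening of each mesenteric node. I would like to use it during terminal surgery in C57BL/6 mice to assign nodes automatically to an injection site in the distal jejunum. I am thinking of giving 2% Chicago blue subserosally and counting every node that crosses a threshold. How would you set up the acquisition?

A darkened node identifies a segment only when the tracer stays local, whatever instrument reads it. In mouse intestine, Chicago blue and Evans blue spread too far for that, and India ink can fail to drain. AMI Chinese calligraphy ink remains compact and arrives at the node in seconds. Although the support is a qualitative look at one product per type, this is the ink to use. Capture a baseline frame, inject 10 µl subserosally, and assign the site to the one or two nodes that have darkened in the 1-minute frame.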